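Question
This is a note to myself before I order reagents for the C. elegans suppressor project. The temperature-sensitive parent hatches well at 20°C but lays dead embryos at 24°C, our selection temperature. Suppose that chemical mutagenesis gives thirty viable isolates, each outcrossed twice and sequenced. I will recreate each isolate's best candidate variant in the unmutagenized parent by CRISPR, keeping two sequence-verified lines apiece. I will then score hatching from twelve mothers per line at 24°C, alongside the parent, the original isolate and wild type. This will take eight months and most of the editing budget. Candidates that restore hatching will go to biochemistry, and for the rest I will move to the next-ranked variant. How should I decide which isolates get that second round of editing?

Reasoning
My default is to re-edit whenever the first candidate fails to restore hatching. That logic comes from suppressors in which one variant does the whole job, so that failure to suffice means I picked the wrong variant. Do I know that about these isolates?

Bad edits are an unlikely explanation for failure with two verified lines. Twelve mothers should reveal substantial rescue, and the parent and original isolate will expose incubator drift. Those parts seem sound.

But I selected whole, heavily mutagenized genomes for survival at 24°C. An isolate might survive through two variants that each restore some function, with neither enough alone. Two outcrosses leave plenty of background, and if I reselected survivors each time, I kept every variant that survival required. Hatching also has a floor, so a real contributor could give the same dead embryos as an irrelevant change. I would discard it, edit its partner, get another zero and discard that too. I cannot tell how common this will be, but my plan cannot recognise it.

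The parent's temperature sensitivity offers a cheap way off that floor. Somewhere between 20°C and 24°C it should hatch a small fraction of its embryos, and there partial rescue should show in the lines I already have. That could still miss a variant that acts only with a partner. For those, I need to ask whether the original isolate requires the candidate, which a cross can address without more editing.

So I will retest apparent failures beside the parent at an intermediate temperature, keeping candidates that improve hatching in both lines. For those still negative, I will cross the isolate to the parent and genotype descendants scored for suppression, judging mothers by their broods because rescue may be maternal. If the candidate tracks with suppression, it remains a possible contributor, although a linked neighbour could be responsible.

I am fairly confident in this rule: an isolate gets another edit only when segregation supports another variant, and where both appear necessary, I add it to the existing edited line.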